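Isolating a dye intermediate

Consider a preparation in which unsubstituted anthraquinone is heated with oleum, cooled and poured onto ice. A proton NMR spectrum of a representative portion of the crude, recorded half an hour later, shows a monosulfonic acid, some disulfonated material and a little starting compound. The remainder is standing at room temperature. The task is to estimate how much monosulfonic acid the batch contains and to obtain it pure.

An early spectrum can mislead when the ring is rich in hydroxyl groups. Di- and trisulfonated emodin, for example, fall back to a single monosulfonic acid in about three hours when the crude is stirred in acetonitrile/hexane at room temperature, so that mixture should be left to convert before purification. Anthraquinone itself has no hydroxyl groups, and its carbonyls deactivate both outer rings. Sulfonic acids of unactivated arenes generally need hot aqueous acid to lose their substituents. This spectrum can therefore be accepted as the outcome, and the ordinary procedure applies.

1. Assign a resolved signal to each component and establish how many protons it represents. Make sure that the sample dissolved completely and that the relaxation delay was at least five times the longest relevant T₁.
2. Find each mole fraction from xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ), in which I is the integral and n is the number of protons behind it.
3. Determine the absolute amount of monosulfonic acid against a weighed internal standard in a known portion of the batch. Crude mass is a poor guide because it includes water and sulfuric acid.
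4. Proceed directly to separation. Filter the insoluble anthraquinone from the diluted mixture, salt out the monosulfonate and recrystallize it. The more soluble disulfonates tend to remain in the mother liquor.
5. Check the purified salt by mass spectrometry and proton NMR, expecting seven aromatic protons. Establish the position of substitution from coupling patterns and two-dimensional spectra.

The amount found in step 3 is the most that this separation can deliver. If it is too low because much of the material was disulfonated, use less sulfur trioxide or a shorter heating period next time, and recycle the unreacted anthraquinone. For this substrate, selectivity has to be obtained during the sulfonation itself.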